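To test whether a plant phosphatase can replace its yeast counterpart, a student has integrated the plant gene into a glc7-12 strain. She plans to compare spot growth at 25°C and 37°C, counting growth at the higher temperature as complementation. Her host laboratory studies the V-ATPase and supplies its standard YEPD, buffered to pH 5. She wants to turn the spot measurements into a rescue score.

Growth of the engineered strain, P, consists of whatever the mutant achieves alone, M, plus the plant gene's contribution. If wild-type growth is W, the deficit available for rescue is W − M. The fraction repaired is therefore:

R = (P − M)/(W − M).

Counting any growth as rescue assumes M = 0. However, pH 5 YEPD lets glc7-12 grow at 37°C, as it does rsp5-1. On that medium, very poor growth is expected when these alleles are combined with a vma deletion, which her strain lacks. An inactive plant gene would thus appear to complement, and a small W − M would make even the corrected score noisy.

She should spot wild type and the empty-vector mutant on buffered and unbuffered YEPD at both temperatures. Mutant growth at 37°C only with buffer indicates suppression, while growth on both calls for strain and incubator checks. Because evidence for suppression is only qualitative, M needs measuring. She should then obtain P, M and W together on unbuffered YEPD at 37°C, where M should approach zero.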